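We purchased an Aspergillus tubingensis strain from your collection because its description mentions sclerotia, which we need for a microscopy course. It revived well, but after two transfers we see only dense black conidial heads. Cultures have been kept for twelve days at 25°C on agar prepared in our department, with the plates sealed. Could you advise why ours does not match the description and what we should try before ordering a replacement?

The most likely explanation is the culture conditions, since sclerotium production in A. tubingensis depends strongly on medium, aeration and light. Losing the ability within two transfers is much less likely. We suggest the following:

1. Return to your earliest culture or remaining original material, and transfer from a broad area so that you don't select a single variant.
2. Leave the plates unsealed in a loosely closed box, as restricted gas exchange can suppress sclerotia.
3. Inoculate at three points on Czapek yeast autolysate agar and oatmeal agar, with your own medium for comparison. A few autoclaved raisins on some plates are worth trying, as they encourage sclerotia in several black aspergilli.
4. Incubate in darkness at 25°C and, if possible, 30°C. Allow three to four weeks, since twelve days may be too short.
5. Look under a stereomicroscope for firm, cream to pinkish or tan bodies around 0.5 to 1 mm across. Check your present plates too, rinsing off the conidia with 0.05% Tween in a safety cabinet, as they can hide sclerotia.

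If these are slow to respond, you could also spread 25 to 100 conidia on malt extract agar with 1% (v/v) Triton X-100 at 30°C, checking the colony margins on days 6 and 14. This induces sclerotia in the related A. niger, but may not work in your species.

If none appear after four weeks, send us the strain and batch numbers, your medium recipe and photographs, so that we can check the conditions behind the description and advise on a replacement. Once you have sclerotia, you can keep them in 70% ethanol for the course.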